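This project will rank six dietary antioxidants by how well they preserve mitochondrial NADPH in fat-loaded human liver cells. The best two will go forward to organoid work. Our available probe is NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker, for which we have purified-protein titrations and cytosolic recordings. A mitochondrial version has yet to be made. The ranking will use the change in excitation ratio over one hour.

The usual approach is to attach a presequence to the validated probe, but this linker can leave it stranded in the cytosol. We would then rank compounds by their effects in the wrong compartment.

We will instead join the cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. This shortening should allow targeting while preserving the response, so it takes priority over stronger presequences or new compositions. Because the evidence is limited and qualitative, we will image both lengths, carrying the same presequence, against a mitochondrial marker.

Ranking will begin once a variant localizes, responds to NADPH as a purified dimer and follows altered NADPH supply in cells. A control with the same linker and all four NTRC active-site cysteines changed to serines will flag effects on roGFP2 that bypass NTRC. We will calibrate 405/488 nm ratios by full reduction and oxidation within mitochondria, then rank compounds against time-matched vehicle wells, since nutrient-poor buffer can cause oxidative drift.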